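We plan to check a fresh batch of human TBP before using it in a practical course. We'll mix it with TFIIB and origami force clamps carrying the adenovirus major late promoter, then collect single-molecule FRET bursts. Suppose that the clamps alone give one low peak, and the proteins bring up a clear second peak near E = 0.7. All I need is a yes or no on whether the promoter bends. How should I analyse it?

That result would be a yes, and a simple comparison is enough.

The readings that need more care on these clamps lie at about 0.4–0.5. There, protein combined with origami yields additional density that is missing from free promoter DNA with protein. It matters when you want to name an intermediate or extract accurate population sizes. Your peak would lie well above that region, and you are only asking whether bending happens. Whatever produces the middle density, it would not change your answer.

Record the clamps with and without the proteins in the same buffer and with the same instrument settings. Apply identical burst selection and corrections, normalise the two histograms, and overlay them. Mark the low peak as unbent and note the centre of the new high peak. Any small shoulder between them can stay unassigned, and you need no additional duplex series or constrained fit for this purpose.

If the clear peak near 0.7 appears on adding protein, record that the batch bends the promoter in the presence of TFIIB.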